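A hasty observer of certain North Pacific blooms would say that the diatoms had lost their symbionts. The symbiont, Richelia, is normally spotted on filters by its orange fluorescence. In these hosts it shines red, like the chloroplasts around it, and nobody knows why. Crush living cells gently on glass, and there it is.

Cell biologists can be misled similarly. They delete an enzyme that adds 3-O-sulfate to the sugar chain heparan sulfate, and their probe, antithrombin, stops binding. Yet most of the modification can remain, in motifs that the probe never recognised. In both cases, absence of one signature is mistaken for absence of the whole thing.

Now take a problem from the brain.

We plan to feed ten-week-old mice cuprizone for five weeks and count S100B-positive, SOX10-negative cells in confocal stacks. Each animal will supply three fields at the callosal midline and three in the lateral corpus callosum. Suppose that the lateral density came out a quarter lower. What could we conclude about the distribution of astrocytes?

Notice that we would be comparing totals through one identifying trait, in populations whose makeup may differ. Wherever more members lack the trait, the total will seem smaller. S100B is our orange glow, or our antithrombin site, and astrocytes without it are present but unscored.

No analogy tells you where those cells live. You have to know that S100B marks almost every GFAP-positive cell at the demyelinating midline, but may miss a third or so laterally. The evidence is slender, yet that gap could explain our entire difference. We could claim only that S100B-positive astrocytes were sparser.

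To say more, pick a marker that covers the place you are counting, however awkward it is to segment. In the demyelinated lateral callosum, that favours GFAP. Stain spare sections for both markers, with SOX10 and DAPI, and compare the two positions. If coverage explains the deficit, GFAP-only cells should fill it. Cells lacking both markers remain invisible, so confirm any surviving difference with locally validated ALDH1L1.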